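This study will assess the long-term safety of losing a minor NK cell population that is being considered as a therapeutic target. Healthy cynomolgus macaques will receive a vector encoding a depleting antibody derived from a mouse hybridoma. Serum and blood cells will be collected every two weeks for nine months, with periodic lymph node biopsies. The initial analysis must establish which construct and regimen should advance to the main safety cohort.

Evaluate an ungrafted chimera without immunosuppression first. Forecasts of rejection drawn from highly mutated HIV antibodies may be much too pessimistic, grafting endangers binding, and immunosuppressants would obscure safety signals.

The test article will combine unaltered mouse variable domains with macaque constant regions, including tagged IgG1-LS. Its cassette will carry a CMV enhancer/chicken beta-actin promoter, furin-P2A, and three 3′ miR-142 target sites. Seronegative animals with fully recognized allotypes will receive AAV9 intramuscularly at six sites, totaling 3 × 10^12 genome copies/kg.

For each animal, plot serum antibody, anti-drug antibodies (ADA), and depletion together. Calculate percent depletion as 100 × (1 − current count/baseline count), counting tag-positive cells as survivors. Analyze nodes and other receptor-bearing lineages separately.

Define immune-mediated failure as increasing ADA with collapsing antibody and target rebound. That pattern will prompt consideration of grafting or drugs, whereas an isolated ADA peak will not.

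The approach has only sparse support, from SIV-infected rhesus macaques. Advancement will require durable depletion here, reported with an exact binomial confidence interval.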